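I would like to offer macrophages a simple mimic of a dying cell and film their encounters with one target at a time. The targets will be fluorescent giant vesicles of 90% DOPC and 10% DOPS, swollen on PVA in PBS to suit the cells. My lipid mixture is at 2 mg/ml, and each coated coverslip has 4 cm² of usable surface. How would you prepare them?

Build the preparation around a sparse film and a gentle harvest. In physiological saline, DOPC forms closely packed hemispheres on PVA, and tapping dislodges whole clumps, so your cells could meet many targets at once. Sonication would leave undersized vesicles with tubules and adhering debris.

For about 1.3 µg/cm², you need 1.3 × 4 ÷ 2 = 2.6 µl of stock, evenly spread. Give it at least two hours under vacuum and about an hour in 1 ml of PBS. Keeping the chamber still, slowly pipette 200 µl back and forth just over the surface. Use a cut tip to place a sample on glass pretreated with 3 mg/ml beta-casein for five minutes, and look for lone vesicles of roughly 10–100 µm.

This advice comes from qualitative observations of DOPC, and your charged DOPS may alter the behavior. Before involving cells, prepare two matching chambers, tap one and pipette the other. Count single, clustered and defective vesicles after transfer, and deposit less lipid if pipetting still gives clumps.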